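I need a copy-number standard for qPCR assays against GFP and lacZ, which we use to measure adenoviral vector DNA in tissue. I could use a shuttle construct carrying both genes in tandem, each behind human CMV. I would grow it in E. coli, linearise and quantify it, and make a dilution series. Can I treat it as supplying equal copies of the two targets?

I would question that ratio in DNA from a passaged tandem adenovirus. In ChAd63 grown in HEK293 cells, for example, the gene between related CMV promoters can all but disappear.

My standard, though, comes directly from bacteria and is never grown as a virus. Duplicate human CMV promoters propagate stably in E. coli, so each plasmid supplies one copy of each target. I'll confirm its identity as usual, measure its concentration and prepare the dilutions.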